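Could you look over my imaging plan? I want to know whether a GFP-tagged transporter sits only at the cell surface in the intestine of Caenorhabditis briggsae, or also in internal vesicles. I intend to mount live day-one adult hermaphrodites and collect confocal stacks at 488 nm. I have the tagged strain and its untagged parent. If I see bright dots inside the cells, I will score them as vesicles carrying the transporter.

Those dots would lie among gut granules, which can glow without any tag and pass for vesicles. In day-one adult C. elegans hermaphrodites, brief fixation in 95°C water removes most visible gut autofluorescence at 488 nm. Some reporters survive it, while others fade or scatter. Whether your species responds alike needs testing, so begin with a comparison.

Split tagged and untagged worms into live and heated groups of about five. For heating, first try 1 ml of 95°C water in a 1.7 ml tube, comparing exposures from a few seconds to a minute and cooling promptly. Keep the paralytic levamisole out of that tube, since it can distort nuclei during fixation. Immobilize the live groups in 3 mM levamisole.

Image everything that day with identical acquisition and display settings. Read background from the untagged worms, and compare the transporter's brightness and pattern away from granules.

If the transporter scatters or fades badly, stay live and try separating the signals optically. If background falls and the transporter holds, score your vesicles in heated worms.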